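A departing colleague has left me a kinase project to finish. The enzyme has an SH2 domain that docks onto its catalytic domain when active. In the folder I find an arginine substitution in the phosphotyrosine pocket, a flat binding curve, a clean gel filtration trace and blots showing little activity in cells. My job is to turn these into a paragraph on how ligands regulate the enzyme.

What would these data look like if ligands were irrelevant, and the substitution had simply upset the docking surface? They could look exactly the same. Gel filtration wouldn't notice a few displaced residues, so lost binding might explain all of the effect or none of it.

I need a residue-level view with ligand left out, because any difference then comes from the substitution itself. I'll list the active-state contact residues, prepare ¹⁵N-labelled wild-type and mutant domains, and acquire ¹H-¹⁵N HSQC spectra in one buffer at the same temperature and concentration. With backbone assignments, I can score each peak as Δδ = √[ΔδH² + (0.14 × ΔδN)²]. Missing peaks and scores roughly two standard deviations above the quiet majority get coloured on the structure.

If the colour stays around the pocket, I can argue for a selective binding defect. If it reaches my contact list, the paragraph will say only that an intact pocket is required and seems coupled to the interface. I won't call the interface broken, since removing a charge can itself move nearby peaks.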